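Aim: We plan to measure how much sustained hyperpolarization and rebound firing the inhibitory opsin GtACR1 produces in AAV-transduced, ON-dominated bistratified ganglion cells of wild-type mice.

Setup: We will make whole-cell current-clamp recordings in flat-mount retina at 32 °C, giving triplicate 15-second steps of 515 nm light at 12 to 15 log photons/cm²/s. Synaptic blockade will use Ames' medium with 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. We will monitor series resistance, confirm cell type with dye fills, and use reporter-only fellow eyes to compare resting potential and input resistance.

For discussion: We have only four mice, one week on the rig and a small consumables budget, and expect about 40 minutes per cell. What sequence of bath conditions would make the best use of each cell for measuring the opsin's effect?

Hyperpolarization during light followed by a burst is what we expect from GtACR1, but it is also an ordinary OFF response. These retinas have working photoreceptors, and a bistratified cell can have OFF input hidden beneath its dominant ON response. L-AP4 leaves that pathway working, so we are depending largely on DNQX, a competitive antagonist, to silence the kainate receptors of OFF bipolar cells. A partial block could inflate both measurements without changing anything we plan to monitor. Results with such cocktails differ between labs, which makes this a risk to check in our own preparation.

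The best use of our budget is therefore a little ACET, a selective GluK1 kainate antagonist. We will patch with the three blockers already present, record triplicates at two lower intensities, add 1 μM ACET for ten minutes, and then run the full series to measure the opsin. Matching reporter-only cells will go through both baths too. If they hyperpolarize or burst only before ACET, that points to leakage, while anything persisting, including melanopsin depolarization, is the background for our comparison.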